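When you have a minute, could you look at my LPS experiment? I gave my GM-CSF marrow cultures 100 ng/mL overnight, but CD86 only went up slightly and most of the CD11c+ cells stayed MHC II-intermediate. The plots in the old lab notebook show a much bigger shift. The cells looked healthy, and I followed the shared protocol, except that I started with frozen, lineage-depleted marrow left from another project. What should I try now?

My best bet is that the different starting material gave you a different mix of cells. GM-CSF cultures contain both DCs and CD11c+ macrophages, and the macrophages stay MHC II-intermediate with only a modest CD86 rise even when they respond well to LPS. Freezing and lineage depletion can change that balance, and depletion also changes the timing and effective seeding density. I'd repeat with fresh whole marrow alongside your frozen stock, using the same reagents.

Meanwhile, look at your unstimulated sample for a distinct MHC II-high, CD11b-intermediate population. Next time add CD115 or MerTK to mark macrophages, and assess CD86 and CD40 within each subset. If you saved supernatant, measure TNF or IL-6. Strong induction means the LPS worked and points to the cells, whereas little induction points to the stimulation.

The second possibility is that the culture was too young or too crowded. Depleted marrow is much richer in progenitors, so it expands more and differentiates later. DCs from monocyte-DC progenitors peak by about day 7, but those from granulocyte-monocyte progenitors tend to peak after the second week, so some of your MHC II-intermediate cells may still be precursors. Try the protocol's density and a fivefold lower one, keep GM-CSF at 20 ng/mL with feeds every two to three days, and stimulate replicate wells on your usual day, around day 14 and around days 17 to 21. Check which antibodies were in the depletion cocktail and how the cells were stored, too.

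Third, the LPS may have lost activity, since dilute stocks stick to tubes. Compare a fresh, well-vortexed aliquot at 100 ng/mL with the old one, and include 1 µM CpG as an independent stimulus. Handle the untreated wells gently, as pipetting and replating mature DCs and shrink the apparent shift. Collect the same fraction as the notebook did, because scraping adds macrophages.

If only fresh marrow reproduces the old plots, switch to it. If both fail with fresh LPS, check the serum and GM-CSF lots. Should you still need more DCs, add 10 ng/mL IL-4, or use Flt3L cultures if conventional DCs are what you're really after.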